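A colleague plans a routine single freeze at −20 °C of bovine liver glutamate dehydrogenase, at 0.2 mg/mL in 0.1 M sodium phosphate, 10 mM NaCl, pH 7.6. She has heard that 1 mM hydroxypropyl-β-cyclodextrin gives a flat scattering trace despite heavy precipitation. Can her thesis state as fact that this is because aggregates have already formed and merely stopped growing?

Yes, that explanation is established for these conditions. Stationary, micron-sized aggregates dominate the signal while nearly all the enzyme is lost, and protection takes 75 mM. She should not extend it to explain why submillimolar doses help some other proteins, since the reason for that contrast is unknown.

Her own recovery still needs measuring. She should centrifuge a thawed dose series and report 1 − A/A₀, comparing supernatant absorbance at 280 nm with matched, never-frozen material. She should state the explanation plainly and choose her dose from those fractions.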